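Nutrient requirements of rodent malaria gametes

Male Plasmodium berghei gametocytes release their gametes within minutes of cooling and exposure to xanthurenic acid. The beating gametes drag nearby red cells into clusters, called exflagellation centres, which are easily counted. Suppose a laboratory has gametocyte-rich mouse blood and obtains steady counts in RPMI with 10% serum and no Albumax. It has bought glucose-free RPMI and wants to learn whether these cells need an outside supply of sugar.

Most people would first leave out the serum, since it contains glucose. In P. falciparum, however, serum-free exflagellation varies widely between experiments even when glucose is plentiful, apparently because another, unidentified serum component is needed. The positive control then becomes unreliable. Keeping 10% serum also fails, because its roughly 500 µM glucose exceeds the 300 µM or so that saturates the response.

Start instead with 0.1% serum, which contributes about 5 µM against a half-maximal requirement near 100 µM. These figures rest on one P. falciparum strain in human serum, so they need calibrating for P. berghei.

1. Add 10 µL serum per 10 mL buffered, glucose-free RPMI. Divide it and supplement half with 2 g/L glucose.
2. Wash the cells three times at 37°C in their assigned medium, serum included. Work quickly and time the arms equally, since ATP can fall substantially within about 20 minutes without glucose.
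3. Activate in that medium with 100 µM xanthurenic acid. P. falciparum is counted after 20 minutes at room temperature, but use your established temperature and time for P. berghei.
4. Express centres relative to the same blood assayed with glucose and 10% serum. Do not score rounding, which can precede arrest.
5. Titrate serum from 10% through 0.1% to zero, with and without glucose, in at least three independent preparations. Look for a level that reliably matches the control with glucose and gives no centres without it, allowing that this species may differ.
6. At that level, titrate glucose from 0 to 0.1 g/L and fit a four-parameter curve. Background should lie well below its rise. Estimate it as serum fraction × serum glucose + starting glucose × rⁿ, where r is the fraction of liquid left after each of n washes.
7. Restore glucose only at activation in one sample to check for washing damage.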